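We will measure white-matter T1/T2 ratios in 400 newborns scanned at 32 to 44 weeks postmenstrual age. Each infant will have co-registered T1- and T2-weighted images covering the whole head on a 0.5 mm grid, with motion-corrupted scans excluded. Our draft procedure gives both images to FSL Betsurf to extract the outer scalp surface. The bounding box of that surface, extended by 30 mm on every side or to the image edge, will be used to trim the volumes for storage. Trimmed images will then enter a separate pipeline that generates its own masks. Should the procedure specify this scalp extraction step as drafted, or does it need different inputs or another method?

What you keep from this step is six coordinates, the faces of a padded box. The scalp surface itself never defines white matter or enters the ratio, so an error matters only if it moves one of those faces far enough inward to remove something the later pipeline needs.

There are good reasons to expect an imperfect surface. Betsurf relies on assumptions suited to adult heads, whereas newborns have thin skulls, open fontanelles and different tissue contrast. It could confuse scalp with skull or with the edge of the brain. However, those boundaries lie only millimetres apart over a newborn's cranial vault. Even a surface that collapsed onto the brain would leave the brain and overlying scalp inside your 30 mm margin. A local dent would usually not move the box at all, and an outward error would merely cost storage.

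Could the error vary with age and imitate maturation? The fit may well be worse at 32 weeks than at 44, but the fixed margin is proportionally more generous for smaller heads. To lose white matter, an entire side of the surface would have to fall more than 30 mm inside a brain only around 100 mm long. That would be a gross failure, well beyond the expected confusion between tissue layers.

Further downstream, trimming leaves the retained intensities unchanged, and applying one box to both co-registered images preserves their alignment. Because the next pipeline makes its own masks, it inherits no mistaken tissue labels. Whole-head T1 and T2 images are also the intended image inputs for Betsurf, so a more accurate neonatal method would give you essentially the same ratios.

Specify the scalp extraction as drafted, with both images and the 30 mm margin. I am confident it is adequate for trimming these volumes.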